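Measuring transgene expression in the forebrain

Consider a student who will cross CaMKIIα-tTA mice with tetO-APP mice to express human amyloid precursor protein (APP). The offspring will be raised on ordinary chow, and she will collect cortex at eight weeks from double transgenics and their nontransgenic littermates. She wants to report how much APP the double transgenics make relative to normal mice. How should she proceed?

The route from promoter to transgene determines how much preparation such an experiment needs. When CreER controls a tetO transgene, a third allele must convert Cre activity into tTA expression, and the choice of that allele matters. With tetO-APP and CaMKIIα-CreER or Thy1-CreER, ztTA gives no detectable human APP in young adult cortex, whereas ROSA-LNL-tTA gives two to three times the endogenous total. This unexplained difference runs against their published reporter performance, which is why new converter crosses are blotted with and without induction before expansion.

The student's mice make tTA directly from the CaMKIIα promoter. They have no converter to choose, no stop cassette to excise and no need for tamoxifen. In the absence of doxycycline, tTA binds tetO and drives APP, so the ordinary measurement is appropriate.

1. Genotype the offspring for both transgenes and select about four double transgenics and four nontransgenic littermates. The latter define the endogenous level.

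2. Dissect the same cortical region from each animal at eight weeks, extract it in RIPA buffer and measure the protein concentration.

3. Load about 30 μg per lane, placing both genotypes on the same gel so that they share transfer and detection conditions.

4. Probe with 6E10 at 1:3000 to identify human APP, Y188 at 1:5000 to measure mouse and human APP together, and anti-GAPDH at 1:5000 to correct for loading.

5. Quantify unsaturated bands and divide each Y188 signal by the GAPDH signal from that lane. Y188 is used for this calculation because it detects the endogenous protein that serves as the baseline.

6. Divide each animal's ratio by the mean nontransgenic ratio. On this scale, a value of one represents the normal amount of APP.

She should set up the two-allele cross as planned and report the individual fold values together with their mean and spread.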